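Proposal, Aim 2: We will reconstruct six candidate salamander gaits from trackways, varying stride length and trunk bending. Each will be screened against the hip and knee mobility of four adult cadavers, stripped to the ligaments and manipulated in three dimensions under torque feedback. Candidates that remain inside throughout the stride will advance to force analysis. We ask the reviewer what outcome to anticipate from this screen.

Review: The screen equates "never reached in our specimens" with "unreachable". Whenever a boundary is drawn around a few carefully handled examples, legitimate cases can land beyond it, because neither the population nor each example's capacity has been exhausted. Four fragile limbs supply the boundary here, and a single stray pose eliminates a candidate. Anticipate that the true gait may fail while a more restrained, incorrect one advances.

Cadaver mobility does not cap what live salamanders do. Their hips can extend around 20° further in routine walking, and some knee poses can also fall outside. Extension limits can vary by upwards of 40° between cadavers. Support is slender and the explanation open, so I cannot predict how many candidates you would lose.

Please replace pass or fail with each candidate's angular distance from the nearest sampled pose, reported beside the variation among specimens. Advance those whose excess is comparable to that variation, without calling them confirmed. Then budget for biplanar X-ray recordings, and choose among them by their agreement with living strides.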